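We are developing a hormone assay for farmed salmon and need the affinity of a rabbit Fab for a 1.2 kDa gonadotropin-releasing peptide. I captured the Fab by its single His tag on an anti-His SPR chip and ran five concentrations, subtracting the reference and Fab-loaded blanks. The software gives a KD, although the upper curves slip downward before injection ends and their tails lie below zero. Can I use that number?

Set that KD aside and refit the two phases separately, once you have confirmed that the hormone does not bind the reference surface. Antigen binding seems able to release Fab anchored by one His tag, and hormone-free blanks miss that loss. Just 1% of your Fab is worth about 40% of the maximum hormone response, so a global 1:1 fit can distort both rates.

1. Keep association only as far as the plateau, discarding the decline. Fit R = Req × (1 − exp(−kobs × t)).
2. Regress kobs on molar concentration to obtain ka as the slope.
3. From the end of injection, fit R = A × exp(−kd × t) + offset. The offset must be free to go negative, or kd will probably come out too high.
4. Compute KD = kd/ka.

Check that the regression is linear with an intercept near kd, and that kd does not grow with dose. Neither the cause nor the remedy is firmly established, so try other windows and leave out the highest concentration. If results shift or residuals bend, rerun using biotinylated Fab. Report the format, capture method and excluded data.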